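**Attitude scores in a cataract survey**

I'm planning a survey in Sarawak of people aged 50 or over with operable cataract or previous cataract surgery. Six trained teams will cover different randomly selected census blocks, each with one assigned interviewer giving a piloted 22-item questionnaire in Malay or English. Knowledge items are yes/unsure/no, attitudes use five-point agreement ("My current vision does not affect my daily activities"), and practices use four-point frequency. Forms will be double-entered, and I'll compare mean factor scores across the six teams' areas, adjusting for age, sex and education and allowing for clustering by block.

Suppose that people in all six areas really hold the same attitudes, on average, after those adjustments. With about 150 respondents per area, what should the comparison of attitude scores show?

An agreement score reflects both the respondent's view and how the interviewer reads, explains and records the item. Older people with poor sight depend heavily on that delivery. Because each area has one interviewer, any habit of prompting shifts that whole area's mean, and more respondents will not average it away.

Could that shift be large enough to matter? With 150 people per area, the standard error of a difference is roughly 0.12 standard deviations before block clustering. If interviewers account for just 2–5% of score variance, which is plausible despite training, they add typical differences of roughly 0.2–0.3 standard deviations.

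Your comparison could therefore easily show significant area differences despite identical attitudes. Double entry, demographic adjustment and allowing for blocks will not remove them, and you cannot adjust for interviewer when interviewer and area coincide.

Rotate interviewers across areas, randomly allocating blocks or respondents, and include interviewer in the model. Otherwise, report any differences as the inseparable effects of area and interviewer.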